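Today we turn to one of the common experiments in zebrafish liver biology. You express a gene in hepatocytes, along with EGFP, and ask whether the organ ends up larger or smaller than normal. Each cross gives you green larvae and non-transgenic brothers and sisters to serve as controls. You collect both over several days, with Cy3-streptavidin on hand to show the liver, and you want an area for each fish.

Ask yourselves why streptavidin lights up a liver at all. It binds biotin that hepatocytes contain, so your outline depends on their physiology. Change that physiology and the outline can disappear in just the experimental animals. Overexpressing UHRF1 does this between five and seven days after fertilization. Trace the stain and you call a liver missing when it is present. Throw out the unstained larvae and you may have no experimental group left.

The remedy has four stages.

First, bring two labels through the preparation. Give the larvae a night in 4% paraformaldehyde, then dehydrate them into methanol for a night at 4°C. After rehydration and 90 minutes of blocking with 3% BSA, they spend a third night, at 4°C, in 1:500 Cy3-streptavidin. Omit peroxide bleaching. Verify that EGFP still shines, or detect it with an antibody.

Second, view every age from the left in both channels. Is any liver green but not red, although controls stained alongside look normal? Record that as a phenotype. If all livers stain fully at all ages, you may stay with streptavidin.

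Third, and most important, test whether one label can stand in for the other while transgenic livers still display both. Make independent red and green tracings of each left lobe, without gut or yolk. Let d be the natural logarithm of green area over red area. The exponential of mean d is the ratio between methods. Its confidence interval should exclude any bias big enough to matter for your question, and d should be similar in small and large livers.

Fourth, act on the answer. Agreement lets you use green for transgenics and red for controls across the series. Disagreement sends you to tissue sections or an independent reporter carried by both groups.

Only one transgenic model backs this swap, and early agreement cannot prove late agreement. A hepatocyte promoter may switch off, so compare some older outlines with anatomy. Finally, call your measurement projected left-lobe area, and tell readers which label supplied it.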